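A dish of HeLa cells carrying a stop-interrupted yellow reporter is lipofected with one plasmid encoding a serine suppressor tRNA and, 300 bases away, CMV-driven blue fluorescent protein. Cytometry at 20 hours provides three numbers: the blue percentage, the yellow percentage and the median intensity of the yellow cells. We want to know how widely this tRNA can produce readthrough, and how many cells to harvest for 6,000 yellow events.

The usual approach accepts normal blue counts and yellow intensity as proof that the construct works, but neither measures how many cells failed to turn yellow.

Ignoring background, write the yellow fraction of live cells as f = d × a, where d is the fraction receiving plasmid and a is the probability that a recipient shows readthrough. Blue estimates d. Yellow intensity describes only the successes. A strong Pol II cassette beside the Pol III gene, tandem or convergent, can lower a severalfold and push f below 2% while barely changing either check.

We should therefore put the marker on another plasmid and compare f directly. Evidence is limited, so test tRNA-only, combined and split versions, early and at 20 hours, at equal copies with promoterless filler. Marker alone supplies background, and an inactive-cassette version isolates size effects.

Harvesting N cells with recovery r gives E = N × f × r events, so N = E/(f × r). Pending measurements, divide the expected tRNA-only fraction by ten for the combined plasmid. If 8% becomes 0.8%, then at 60% recovery we need 1.25 million cells.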